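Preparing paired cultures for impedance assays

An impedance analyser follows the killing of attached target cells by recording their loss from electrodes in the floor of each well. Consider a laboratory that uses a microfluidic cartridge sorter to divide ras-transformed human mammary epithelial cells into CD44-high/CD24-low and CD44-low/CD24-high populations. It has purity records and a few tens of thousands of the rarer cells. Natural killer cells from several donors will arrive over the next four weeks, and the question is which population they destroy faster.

The comparison depends above all on how the targets are grown while they wait. Keep both populations attached in complete medium with 10% serum, where each can retain its phenotype for about a month.

Serum-free mammosphere medium seems the natural home for the stem-like CD44-high/CD24-low cells, but it enriches them in suspension largely because their neighbours die. Once attached in that medium, they generate epithelial CD44-low/CD24-high progeny within two weeks, while the sorted non-stem population perishes. The analyser would record the killing of a mixture, with nothing to compare it against.

1. Collect each population at greater than 99.5% purity, repeating the sort if necessary.
2. Plate both in DMEM:F12 (1:1) containing 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin, 0.5 µg/mL hydrocortisone and penicillin/streptomycin. Puromycin at 1 µg/mL is suitable only for resistant lines.
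3. Measure each population's growth and choose its seeding density and passage interval accordingly, as there is no established optimum.
4. Stain for CD44 and CD24 every week and on each assay day, setting gates with parental cells. Stem-like cultures should stay mesenchymal, express vimentin and lack cytokeratin 14. If epithelial islands appear or CD24 rises, examine the medium before sorting again.
5. Seed a spare aliquot at 5,000 cells per well in ultralow-attachment 96-well plates. After seven days in sphere culture, dissociate and reseed. Stem-like cells should rebuild spheres, whereas non-stem cells should yield only tiny aggregates.

The evidence for these conditions is narrow, and results differ among laboratories, so verify them locally. Serum itself is not proven to be the stabilising ingredient, and other serum-free formulations may work. With a different line, medium or primary material, first grow both populations for 14 days in each candidate medium and compare viability, markers and morphology.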